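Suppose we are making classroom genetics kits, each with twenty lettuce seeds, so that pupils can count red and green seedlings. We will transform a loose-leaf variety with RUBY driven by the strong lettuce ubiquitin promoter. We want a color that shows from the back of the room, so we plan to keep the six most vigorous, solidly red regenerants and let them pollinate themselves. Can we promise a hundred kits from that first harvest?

We would be promising two thousand seeds, and those six plants would give us around three hundred at best. Some could give none. Solid red primary transformants with this cassette produce about zero to fifty selfed seeds apiece. You won't spot the trouble by looking, because they can grow handsomely and make yellow pollen.

So the first change is to stop throwing the other plants away. Keep the blotchy ones. They set seed more often, and their offspring can be red all over.

Next, think about which way a cross works. Put pollen from a solid red plant on wild type, and it fails. Put wild-type pollen on the red plant, and you get seed. We therefore sow ordinary lettuce in several batches, to have it blooming at the right time. As the red plants' heads open, we wipe that pollen onto the stigmas, tag the heads, and come back in about two weeks. That gives us a route to the next generation. Whether it fills more envelopes than selfing would is something our own plants must tell us.

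Here is how we ask them. At first flowering, choose a few red plants and a few green ones raised beside them. On each, tag about ten heads left to self and ten that you cross. After two to three weeks, count filled seeds per head. Multiply by the number of heads you expect to harvest or can pollinate, and divide by twenty. That is your number of kits. Keep the seed lots apart, since selfing and crossing give the pupils different ratios.

Some solid red plants in the following generation do survive and self, so a second round of multiplication is worth planning, with its own check of survival and seed set.

For our kits, then, we keep the blotchy plants, cross the red ones, and take orders only after counting seed.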